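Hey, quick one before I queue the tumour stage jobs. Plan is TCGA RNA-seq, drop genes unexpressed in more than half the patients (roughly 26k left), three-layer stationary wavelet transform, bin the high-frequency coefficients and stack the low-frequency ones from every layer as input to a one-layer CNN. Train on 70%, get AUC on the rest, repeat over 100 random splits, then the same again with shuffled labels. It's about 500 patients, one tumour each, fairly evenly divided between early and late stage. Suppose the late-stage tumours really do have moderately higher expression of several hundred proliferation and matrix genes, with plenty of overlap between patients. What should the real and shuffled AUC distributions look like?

The real AUCs should sit clearly above chance, at a rough guess around 0.65 to 0.8 depending on the overlap. The shuffled ones should centre on 0.5, mostly between 0.4 and 0.6 with 150 test patients, so the tails may meet.

Several hundred moderately shifted genes add up to a learnable signal, though their correlation and your 350 training cases will limit performance. Reshuffling for each split removes the link to stage. Three layers of smoothing will blur individual genes, but the transform doesn't downsample and you keep every layer, so the CNN still gets the finer information. Depth might nudge the real AUC without closing the gap. Go ahead and queue them.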